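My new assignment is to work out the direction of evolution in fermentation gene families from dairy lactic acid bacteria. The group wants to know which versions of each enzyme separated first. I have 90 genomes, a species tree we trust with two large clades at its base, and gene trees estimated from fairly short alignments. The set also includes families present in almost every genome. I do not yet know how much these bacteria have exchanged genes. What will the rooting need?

The short alignments catch my eye, but tree error alone is no reason to give up on parsimonious reconciliation. In prokaryotic simulations with few events, it beats minimal ancestor deviation (MAD) even on error-rich trees, provided it is tuned. The amount of transfer is the bigger question.

Tuning comes first. I'll enter loss 1, duplication 2 and transfer 5, replacing the default transfer cost of 3, then have the program try every root and keep the cheapest. In simulations, the higher price improves accuracy however common the transfers are across low to very high rates. Lowering it because dairy bacteria share genes would go the wrong way.

That only partly fixes things, since heavy transfer shifts reconciliation roots out toward the tips. I could end up announcing that one cheese strain carries the oldest branch of an enzyme family. So next I'll run MAD, which takes the branch lengths and finds the root closest to clocklike behavior.

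Can I just count transfers to choose between them? In simulation, tuned reconciliation wins at around 0.05 transfers per leaf, loses on reconstructed trees at around 0.1, and stops winning altogether from around 0.2. But those are true rates, with duplications and losses rising alongside, so I can't use them as cutoffs for inferred counts.

Instead I'll take the nearly universal families. After confirming that our two basal clades are reasonably balanced and that transfers rarely cross between them, I'll tally how often each method recovers their split. Reconciliation roots near the tips, in families where MAD finds the split, would suggest that we have the transfer problem. That is indirect support for MAD, since it rests on the roots being plausible.

If that pattern appears, or transfer otherwise looks moderate to heavy, I'll deliver MAD roots. If events look sparse, I'll deliver the 1/2/5 reconciliations.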